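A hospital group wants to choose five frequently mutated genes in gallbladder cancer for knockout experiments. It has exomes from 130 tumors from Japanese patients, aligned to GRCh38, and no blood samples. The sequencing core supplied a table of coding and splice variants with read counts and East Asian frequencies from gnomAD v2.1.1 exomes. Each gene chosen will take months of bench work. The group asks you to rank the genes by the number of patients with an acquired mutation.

**1. Most people would first drop variants above 5% in the supplied column and count the rest. How could this select the wrong genes?**

That rule retains everything the database lacks, and an older release can entirely lack an allele that most patients inherited. Such an allele recurs across tumors and pushes its gene toward the top. In a pipeline like this, a current release may remove roughly a quarter more variants, even in coding regions. The evidence for that size is narrow, so measure it for your own ancestry, build and quality filters.

**2. How should the table be prepared before ranking?**

Normalize the variants and, most importantly, annotate them again with current ancestry-matched frequencies. Store missing values separately from zeros. Remove anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese population panel. The national panel alone is not enough.

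Annotate identical calls with both gnomAD releases and calculate 100 × (new removed − old removed) / old removed. Break the gain down by variant type and by whether the old entry was missing or below the cutoff.

Now count patients per gene. Look up highly recurrent survivors, and the variants supporting the leading genes, in a further local resource if one exists.

**3. What should be checked before the knockouts begin?**

Real mutations may have been discarded. Inspect quality flags and allele numbers, especially for variants common only in gnomAD exomes, since these may be artifacts. If Japanese normal samples can be obtained, process them identically and compare classifications. Review the removals if overlooking a gene would be costly.

Inherited variants will also remain. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Flag it as possibly germline if the result exceeds half. The ranking stays provisional, because confirming somatic status takes matched normal tissue.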